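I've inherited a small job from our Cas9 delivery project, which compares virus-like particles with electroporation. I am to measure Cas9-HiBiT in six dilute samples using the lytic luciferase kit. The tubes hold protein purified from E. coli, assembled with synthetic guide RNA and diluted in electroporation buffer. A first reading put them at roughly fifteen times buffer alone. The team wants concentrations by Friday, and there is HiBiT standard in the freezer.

I should subtract the matching buffer and read the concentrations from a standard curve. Faint HiBiT readings need more care when the sample contains MMLV/VSV-G particles, which can give signal without a tag and so call for matched untagged particles. These six tubes contain bacterially purified protein and synthetic RNA, so that source of light is absent.

I'll prepare the standards in the same electroporation buffer, using low-binding tubes because the protein is dilute. Standards, several buffer wells and replicate samples at two dilutions will share one plate, with equal reagent volumes and incubation times.

Then I'll subtract the mean buffer reading from everything and check that each sample exceeds three standard deviations of the blank. For readings in the linear range, I'll interpolate the concentration and multiply by the dilution factor. If the two dilutions agree, I'll report their average as Cas9-HiBiT measured against our standard. The buffer already represents what surrounds this protein, so I can run the plate today.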